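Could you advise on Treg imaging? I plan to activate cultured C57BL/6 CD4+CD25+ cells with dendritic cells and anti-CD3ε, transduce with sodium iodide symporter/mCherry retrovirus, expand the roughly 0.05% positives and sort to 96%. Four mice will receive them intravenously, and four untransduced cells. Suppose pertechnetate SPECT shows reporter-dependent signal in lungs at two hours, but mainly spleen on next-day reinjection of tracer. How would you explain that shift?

Pertechnetate uptake above that in recipients of untransduced cells marks living cells with a working symporter. Carryover from the first scan is a minor concern: with a six-hour half-life, under a tenth remains the next day even before excretion, so the fresh injection reports where the cells are then.

A more substantial question is whether expanding a 0.05% founder population selects unrepresentative clones or contaminating conventional T cells. Sorting to 96% establishes mCherry expression, so Foxp3 staining and a suppression assay are needed before claiming retained Treg function. To explain the shift, however, transduction or selection would have to create a trafficking pattern that unmodified cells lack. That is unlikely, since lung retention followed by splenic accumulation is typical of cultured T cells generally.

The likeliest explanation is ordinary redistribution after intravenous infusion. Activated, enlarged, adhesive cells meet the pulmonary capillaries first and lodge there temporarily. Over the following hours, survivors are released into the circulation and accumulate in the spleen. Some lung signal may also be lost through cell death, so not every cell need have moved, but the splenic signal represents viable transferred cells, and proliferation alone would not explain the change of site.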